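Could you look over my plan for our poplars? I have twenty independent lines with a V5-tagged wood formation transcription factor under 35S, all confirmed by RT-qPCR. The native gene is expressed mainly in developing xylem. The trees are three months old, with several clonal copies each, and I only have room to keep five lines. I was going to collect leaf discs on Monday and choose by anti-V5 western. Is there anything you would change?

Sample developing xylem, scraped from peeled stems of spare copies. Even under 35S, leaves may degrade a factor that accumulates where it normally works, so leaf discs could eliminate good lines. This is not established for your protein, so first blot xylem and leaves from a few lines beside wild type. Then rank all twenty, at matched age, in whichever tissue works. Follow up blanks by giving living leaf protoplasts from those lines 50 µM MG132 or DMSO for zero, two and four hours. A band only with MG132 suggests proteasomal loss.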